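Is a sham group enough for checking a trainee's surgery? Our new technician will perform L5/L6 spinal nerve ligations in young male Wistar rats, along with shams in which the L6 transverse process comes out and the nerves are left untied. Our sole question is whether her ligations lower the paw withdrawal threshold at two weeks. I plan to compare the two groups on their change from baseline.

Sham and naive rats of this kind have no detectable difference in withdrawal threshold at two weeks. Trouble arises when that is read as recovery, because some shams, at least, still overreact to stronger forces on the operated side. Labs differ in finding this, so anyone claiming recovery should check graded responses to those forces against naive rats.

Your question concerns threshold alone, and its answer doesn't require pain-free controls. Measure before surgery and on day 14 with the tester blinded, and compare ligated rats with shams as you planned.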